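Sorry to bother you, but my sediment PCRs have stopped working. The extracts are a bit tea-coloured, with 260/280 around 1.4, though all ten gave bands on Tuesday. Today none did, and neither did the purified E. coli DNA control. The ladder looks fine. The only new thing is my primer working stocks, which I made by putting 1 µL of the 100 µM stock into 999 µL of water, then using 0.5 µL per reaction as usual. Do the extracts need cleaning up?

No, the extracts don't need cleaning up on this evidence. Your new primer stocks are almost certainly too dilute. Putting 1 µL into 999 µL is a 1:1,000 dilution and gives 0.1 µM, whereas the usual working stock is 10 µM. Assuming a 25 µL reaction, your 0.5 µL supplied 2 nM of each primer instead of 200 nM, a hundred times too little. That also explains why the purified E. coli DNA failed, which inhibitors in the sediment extracts couldn't have caused.

Thaw, mix and spin down the 100 µM stocks, then add 10 µL of each to its own tube containing 90 µL of nuclease-free water or low-EDTA TE. Check your notes to confirm that the previous working stocks were 10 µM, and use 0.5 µL per reaction as before. Discard the dilute tubes, since you can't fit enough of them into a reaction to compensate.

Test the new stocks on the E. coli control, two extracts that worked on Tuesday and a water blank, keeping everything else the same. If you have any of the old working primers left, run the control with those too. When the bands return, carry on with all ten.

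If the control fails with the remade primers but works with the old ones, check that you diluted the correct forward and reverse stocks and that they really are 100 µM. If it fails with both, or you have no old primers to compare, try fresh master mix and confirm the cycler program.

The tea colour and low ratio do suggest some humic carryover, but these extracts have already shown that they amplify, and cleanup would cost you DNA. Should any become unreliable while the control works, try a 1:10 dilution or BSA at 0.4 µg/µL first. Writing the recipe on the primer box makes this easy slip less likely next time.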